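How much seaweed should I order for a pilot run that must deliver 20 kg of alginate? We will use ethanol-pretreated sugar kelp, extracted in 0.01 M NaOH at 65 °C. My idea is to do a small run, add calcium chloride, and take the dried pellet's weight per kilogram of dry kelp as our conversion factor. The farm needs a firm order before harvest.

A crude calcium pellet from this extract contains more fucose than mannuronic acid, with the latter measuring around 5% or below. The odds are that ordering by its weight would leave you short. Some alginate also slips past calcium and precipitates with ethanol.

Make three pellets and wash half of each, then measure dry mass and ash. Test pellets and supernatants for fucose, mannuronic acid and guluronic acid, correcting for recovery with a known alginate hydrolysed beside them. Treat the supernatants with four volumes of ethanol, and weigh and analyse those solids too.

Washed weight will do if the pellet is practically all calcium alginate and little is left in solution. Failing that, I would start by estimating each precipitate's percentage yield as 100 × dry mass × corrected total uronic acid fraction × 0.907 ÷ dry kelp mass, then adding them.

Dry kelp required is 20 kg × 100 ÷ percentage yield. Place the order after this check, counting the ethanol contribution only if your pilot will recover it.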